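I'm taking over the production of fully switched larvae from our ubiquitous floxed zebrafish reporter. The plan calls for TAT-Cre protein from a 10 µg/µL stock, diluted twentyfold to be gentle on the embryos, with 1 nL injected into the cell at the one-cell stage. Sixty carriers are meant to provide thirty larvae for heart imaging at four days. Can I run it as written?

The dilution is chosen to avoid harm, yet this reagent is given once and never renewed. A message can make up for a modest dose by being translated repeatedly. A protein can't, which is probably why trimming it costs so much activity.

A twentyfold dilution delivers 0.5 ng. Unlike 100 pg, which does nothing visible, this will produce the new colour, but only about a fifth of healthy larvae will be fully converted. I'd get nine or ten usable animals, and might mistake the mosaics for successes.

Nor would I be sparing any embryos. TAT-Cre needs about 1 ng, and health at that dose matches controls. Evident toxicity belongs to 10 ng, though where it begins in between isn't known.

I'll change the dilution to tenfold, made in ultrapure water on ice that morning, so that 1 nL carries 1 ng. If the drop size is doubtful, I'll err towards 2 ng. Sixty carriers should then give nearly forty healthy, fully converted larvae. Before mounting any, I'll check that the new colour is even and the original has gone.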